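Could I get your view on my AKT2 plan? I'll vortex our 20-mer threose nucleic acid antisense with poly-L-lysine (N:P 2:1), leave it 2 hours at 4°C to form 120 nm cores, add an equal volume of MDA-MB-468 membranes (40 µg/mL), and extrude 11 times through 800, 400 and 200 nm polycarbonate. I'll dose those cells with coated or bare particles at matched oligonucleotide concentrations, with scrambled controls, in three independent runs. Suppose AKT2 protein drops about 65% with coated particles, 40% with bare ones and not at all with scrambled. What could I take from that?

Let me start with what else could lower AKT2. Poly-L-lysine can stress cells, and the membrane coat adds material of its own, but the scrambled particles carry the same ingredients and leave AKT2 untouched. That points to the antisense sequence as the cause.

Then there is the comparison between formulations. Extrusion can leave some material on the filters, so could the doses really differ? You are matching oligonucleotide concentrations, and any uncounted loss would shortchange the coated particles, making their advantage look smaller. It wouldn't create that advantage.

As for the size of the effect, you have 35% of the protein remaining with the coat and 60% without it. That is about a 1.7-fold difference, which a quantitative blot can resolve if your three runs agree reasonably well.

So I would take the result at face value. Your threose nucleic acid antisense lowers AKT2 protein in MDA-MB-468 cells in a sequence-dependent way, and membrane coating improves the knockdown at this dose, by about 25 percentage points, consistent with more effective delivery.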